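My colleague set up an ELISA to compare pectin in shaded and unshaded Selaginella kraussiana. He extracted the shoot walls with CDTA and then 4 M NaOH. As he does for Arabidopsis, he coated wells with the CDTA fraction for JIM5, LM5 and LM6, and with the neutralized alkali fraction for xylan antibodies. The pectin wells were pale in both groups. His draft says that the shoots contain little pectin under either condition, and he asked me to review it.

The conclusion has to wait until the alkali fraction has been tested for pectin. Spikemosses release their pectin epitopes mainly into NaOH, and a plate reader, like an array scanner, sees only what the solvent delivered.

I recommended coating fresh wells with both fractions and running JIM5, LM5 and LM6 on each. JIM5 belongs on the alkali wells even though NaOH strips methyl esters, because it can still bind homogalacturonan extracted this way. Its response varies between labs, so he should run LM19 alongside it to detect unesterified chains.

Using blank-corrected absorbances in the linear range, scaled to equal starting wall mass, he should calculate NaOH / (CDTA + NaOH) for each antibody. A value near one would mean that his first plates missed most of the extractable signal. This also checks the pattern in his own plants, which matters because it is well supported in only one spikemoss species.

Any remaining claim of scarcity needs sugar analysis of the original walls, both fractions and the residue.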